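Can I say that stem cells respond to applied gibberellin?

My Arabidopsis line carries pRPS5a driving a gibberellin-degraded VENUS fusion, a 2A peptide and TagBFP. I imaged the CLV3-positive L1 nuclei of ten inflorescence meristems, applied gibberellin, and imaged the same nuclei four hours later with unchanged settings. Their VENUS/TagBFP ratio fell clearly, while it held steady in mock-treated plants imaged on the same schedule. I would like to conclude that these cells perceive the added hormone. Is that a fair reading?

Yes, it is. This design needs extra care when you compare the center with the periphery, because the central ratio is lower even without a degron and can exaggerate stem-cell signaling. That comparison requires a baseline from a nondegradable line. You followed the same nuclei over time, so a fixed positional difference cannot produce your decline, and the mock covers handling and bleaching. Calculate the after/before ratio for each nucleus, take the median per plant, and compare treated plants with mock plants. Report the decline as a response to gibberellin.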